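Why would a protein ignore its own ligand? Binding normally raises a protein's melting temperature, but some purified binding proteins show no rise, probably because they picked up ligand in the host that produced them. Screening more compounds misses the problem, whereas emptying the protein can solve it. In general, a test for change depends on the state in which the sample starts.

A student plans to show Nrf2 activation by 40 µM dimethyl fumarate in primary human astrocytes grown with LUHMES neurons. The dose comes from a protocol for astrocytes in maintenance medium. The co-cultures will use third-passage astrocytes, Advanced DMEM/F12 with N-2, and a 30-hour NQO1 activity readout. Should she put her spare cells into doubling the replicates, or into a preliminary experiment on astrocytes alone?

The dose is being carried from one environment to another, where the starting state may differ. A system already switched on has little left to show. Her astrocytes stand for the protein, and the neuronal medium for the host, although no shared mechanism is implied. She could see a flat result and wrongly infer that neurons block the drug.

The preliminary experiment is the better investment. Advanced DMEM/F12-based medium can raise astrocytic Nrf2 activity even without neurons, cAMP or GDNF, and in co-culture she should expect about 1-fold induction however many wells she uses. As the responsible component is unidentified, she should test a different base, Neurobasal/B-27 first, alongside the maintenance and intended media, each with drug or vehicle. For each, she calculates B, vehicle activity relative to maintenance vehicle, and F, treated activity relative to its own vehicle. She then picks a medium with B near 1 and F preserved, and confirms differentiation and induction in co-culture.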